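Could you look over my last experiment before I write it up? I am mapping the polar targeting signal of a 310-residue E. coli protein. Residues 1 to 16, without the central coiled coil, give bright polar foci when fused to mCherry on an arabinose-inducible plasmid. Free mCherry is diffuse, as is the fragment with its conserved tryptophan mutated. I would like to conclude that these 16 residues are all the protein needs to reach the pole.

Change the tag before drawing that conclusion. mCherry appears to self-associate weakly, so it may supply the pairing you removed with the coiled coil. Both controls would still be diffuse, because neither has a working binding sequence. Direct evidence for this is limited to one peptide, so test yours.

1. Fuse residues 1 to 16 to monomeric superfolder GFP carrying V206K. Check the plasmid, since the original has valine there.
2. Make two dimerizing superfolder versions, one with alanine at 206 and one with N149Y, keeping the linker and tagged end identical.
3. Express each tag alone, and confirm that the full-length protein localizes with the monomeric tag.
4. Verify intact fusions at similar levels. Divide cells with foci by all fluorescent cells, counting about 100 in each of three cultures.

If the monomeric fusion localizes, the fragment needs no added dimerizer. If only the dimerizing fusions do, with free tags diffuse, write "sufficient when dimerized" and check whether a leucine zipper rescues the monomeric fusion. If only mCherry works, report a tag-dependent result of unknown cause.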